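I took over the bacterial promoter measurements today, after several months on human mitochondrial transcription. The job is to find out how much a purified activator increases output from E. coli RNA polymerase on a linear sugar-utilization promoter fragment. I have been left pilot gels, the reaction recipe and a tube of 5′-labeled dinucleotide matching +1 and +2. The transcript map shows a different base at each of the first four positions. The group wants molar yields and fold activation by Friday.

A rushed answer would get the molar yields wrong if I used gels from which the free primer had run off, because the denominator would be missing most of its counts. I need to look at the bottoms of those scans.

Does the primer itself need changing? At the human light-strand promoter I would use the phosphorylated +1 to +3 trimer. That start has three identical bases, on which the dinucleotide slips or makes a dead end, and even the apparently anchored +2 to +4 trimer works badly. Here the first four bases all differ. Sliding by one position would destroy the pairing, so that problem has no basis. Dinucleotide priming is routine for this polymerase, and I will use the tube I was given.

First, I will do the normal identity checks. Adding only the +3 nucleotide should give a trimer, and adding all four unlabeled NTPs should give the correct run-off on denaturing PAGE.

Second, I will keep the bacterial recipe's enzyme and DNA concentrations and increase the primer until output stops rising, making sure that plenty remains unused.

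Third, I will titrate the activator and take time courses with and without it. I need one sampling time at which both reactions are still linear.

Fourth, I will run replicates at that time, keep the dinucleotide on the gel and subtract background. The run-off band's fraction of all counts in its lane, multiplied by total primer concentration, gives molar yield. Dividing by DNA concentration gives transcripts per template.

Finally, I will divide activated yield by basal yield and report the spread between replicates, noting that these figures cover only RNA started with the primer.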